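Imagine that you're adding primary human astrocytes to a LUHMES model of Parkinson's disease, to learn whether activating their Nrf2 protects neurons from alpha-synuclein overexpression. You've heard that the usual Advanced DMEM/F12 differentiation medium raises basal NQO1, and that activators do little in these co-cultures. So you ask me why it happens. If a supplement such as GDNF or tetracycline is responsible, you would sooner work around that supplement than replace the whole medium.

We know part of the answer. The higher baseline requires Nrf2, and it appears without neurons, GDNF or cAMP. Leaving out tetracycline doesn't stop it, and adding N-2 to maintenance medium doesn't produce it. The ingredient responsible has not been identified. As for the flat response, Nrf2 may already be saturated, but neurons might instead dilute or change the response, or the assay might be near its ceiling, so a new medium may not bring induction back.

That is enough to choose. Spend your effort on a different base, because a drug that never induced its target tells you little about whether that target protects neurons.

Give astrocytes alone 30 hours of 10 nM CDDO-Me or 0.1% DMSO in maintenance medium, your differentiation medium and Neurobasal. The Neurobasal takes 1× B-27, 20 mM KCl, 2.5 mM L-glutamine, 1:100 penicillin/streptomycin and a 24-hour pre-incubation. Compare basal and induced NQO1, subtracting the dicoumarol reading, at 1 and 2 µg protein. If your medium loses the response, try Neurobasal in the co-culture, and see that neurons differentiate and NQO1 rises there before you score protection.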